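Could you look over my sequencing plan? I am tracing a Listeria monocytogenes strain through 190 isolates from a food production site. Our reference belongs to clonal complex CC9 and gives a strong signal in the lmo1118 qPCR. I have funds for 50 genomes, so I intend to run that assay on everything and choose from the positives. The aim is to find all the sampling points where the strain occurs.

Keep the negatives in play. Near-identical members of a CC9 clone can differ in whether they carry lmo1118, even when your reference amplifies.

Test negatives for the site's other complexes, commonest first, and exclude only clear positives. Set each cycle threshold cutoff yourself, just above the early true positives, using known positive and negative isolates at similar DNA concentrations. Published cutoffs can admit late signals from the wrong complex, so leave intermediate results unassigned.

Confirm the species of the unassigned isolates and sequence them, then fill the remaining slots with CC9 positives. Call matches by genome-wide distance, whatever the marker showed.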